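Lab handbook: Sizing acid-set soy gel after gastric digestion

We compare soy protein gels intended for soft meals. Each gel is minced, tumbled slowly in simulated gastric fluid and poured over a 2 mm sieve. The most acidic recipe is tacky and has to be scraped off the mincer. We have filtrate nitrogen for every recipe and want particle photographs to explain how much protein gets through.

1. Digest a separate tube for imaging, because sieving disturbs the material.
2. Pour it gently into a dish and photograph it immediately, undiluted. Sticky fragments can form clumps that survive tumbling and stay on the sieve while equally fine, nonsticky mince passes.
3. Tilt the dish and measure whatever moves together as one object. Report the share of area in objects wider than 2 mm.
4. Only then dilute, disperse and rephotograph. Dispersed or undigested mince can understate the size the sieve meets.

This pairing is untested, so pilot it beside a nonsticky gel.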